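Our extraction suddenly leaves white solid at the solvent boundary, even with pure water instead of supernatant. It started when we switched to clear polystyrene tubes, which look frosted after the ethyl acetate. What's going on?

The white solid is almost certainly polystyrene from the tubes. Ethyl acetate attacks and dissolves it, which frosts the walls, and the polymer comes back out where the solvent meets water. Getting the same solid with pure water rules out your supernatant as the source. Stop using these tubes for extraction, since they can also crack or leak in the centrifuge.

Switch to polypropylene, the slightly cloudy plastic marked PP, which is fine for short contact with ethyl acetate. If you are weighing small residues or running mass spectrometry, glass tubes with PTFE-lined caps are better because polypropylene can release traces of additives. Check their speed rating before spinning, although about 1,000 to 2,000 g for five minutes is usually enough to separate the layers. Look at everything else the solvent touches, too. Disposable serological pipettes and many clear plates are also polystyrene, so use glass pipettes or polypropylene tips.

To confirm, run your water blank in the new tube and an old one side by side in the hood, shaking and standing them without spinning. The new tube should give a clean boundary. Then evaporate its top layer in a glass vial, which should leave essentially no residue. If solid still appears, repeat entirely in glass with fresh ethyl acetate, since a stock bottle or working aliquot may have picked up polymer from a pipette. With real supernatant, a little material at the boundary can be ordinary precipitated protein, so judge the fix by the blank.

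Treat extracts made since the switch as contaminated, even if they look clear. Dissolved polystyrene will inflate dry weights, absorb in the UV and potentially foul an HPLC column. Re-extract from saved supernatant where you can. For an irreplaceable sample whose product dissolves in methanol, dry it, take it up in methanol, and spin or filter through PTFE to remove most of the polymer, but treat the result as qualitative.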